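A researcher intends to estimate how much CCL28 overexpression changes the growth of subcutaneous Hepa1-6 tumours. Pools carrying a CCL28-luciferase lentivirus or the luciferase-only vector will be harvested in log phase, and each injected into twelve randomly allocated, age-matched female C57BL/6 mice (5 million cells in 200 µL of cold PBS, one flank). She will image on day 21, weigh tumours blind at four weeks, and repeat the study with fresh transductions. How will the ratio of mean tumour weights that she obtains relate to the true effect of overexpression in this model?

If the ratio proved misleading despite satisfactory controls, one place to look would be the hosts. Hepa1-6 is immunogenic in C57BL/6 mice, and tumours can stall or regress, so one group might by chance contain more strongly protected animals. Random allocation makes this a source of scatter without favouring either arm. A spurious large effect would need a marked imbalance among twelve mice per group, recurring in the repeat, which is unlikely. Immune changes caused by CCL28 itself are part of the effect being measured.

A step further back, the pools might differ in something besides CCL28, such as integration sites or the amount of immunogenic luciferase. Pooling averages out integration effects, and fresh transductions guard against a chance peculiarity. A consistent luciferase difference could survive repetition, but both arms carry the antigen, and nothing here suggests a mismatch large enough to alter rejection. The weight endpoint also does not depend on reporter brightness.

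The ratio should therefore approximate the true effect of CCL28 overexpression on four-week tumour weight in this model, with sampling error but no expected substantial bias in either direction. Fully regressed tumours should be included as zero weights.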